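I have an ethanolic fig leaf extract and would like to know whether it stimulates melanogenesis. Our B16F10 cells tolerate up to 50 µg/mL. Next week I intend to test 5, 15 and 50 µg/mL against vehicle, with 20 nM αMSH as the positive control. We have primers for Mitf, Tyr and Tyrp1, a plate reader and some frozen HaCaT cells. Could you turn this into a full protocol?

Your design needs one major addition: every extract dose should also be tested with a little αMSH. Melanocytes normally receive this and other signals from keratinocytes. B16F10 cells grown alone lack that supply, so an extract that amplifies it could give flat results beside a perfect positive control.

1. Titrate αMSH from 0.02 to 20 nM. Your priming dose is the highest that leaves transcripts, tyrosinase activity and melanin at baseline, perhaps about 0.2 nM. Take care here, because full stimulation could hide the extract's contribution.
2. Plate vehicle, priming alone, the positive control, and your three extract doses with and without priming. Keep ethanol equal throughout and run independent replicates.
3. Add hormone and extract together in phenol red-free medium. Collect RNA after 72 hours.
4. Check the controls. Reduce the priming dose if it moves the baseline. Expect 20 nM αMSH to raise Mitf and Tyr, though Tyrp1 may stay flat.
5. Calculate 2^(−ΔΔCt), using priming alone as the calibrator for primed wells and vehicle for the rest. Run a two-way ANOVA on ΔCt, where the extract-by-αMSH interaction tests dependence on priming.
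6. Confirm any dose-dependent hit in primed cells. Read L-DOPA oxidation at 475 nm and both cellular and secreted melanin at 405 nm. Subtract extract blanks and normalize to protein.
7. For a second model, seed your HaCaT cells, add one-fifth as many B16F10 cells the next day, and treat 12 hours later. Verify that target and reference primers are mouse-specific. This model may be less sensitive.

If the extract works only with priming, call it a potentiator. The approach rests on narrow evidence, with dependence on priming shown only for transcripts, so include unprimed wells in step 6 if you want to make that claim for pigment. A hit will not establish efficacy in human skin.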